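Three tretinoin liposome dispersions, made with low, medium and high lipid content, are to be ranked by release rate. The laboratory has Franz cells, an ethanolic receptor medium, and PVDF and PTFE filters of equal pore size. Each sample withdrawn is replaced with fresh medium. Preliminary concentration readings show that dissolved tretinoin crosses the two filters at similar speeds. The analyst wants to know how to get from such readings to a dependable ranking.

Begin with where the drug goes. A receptor of volume V at concentration C holds CV. Earlier samples of volume v removed vS, where S sums their concentrations. Transfer through area A is therefore Q = (CV + vS)/A.

Diffusion-controlled release is approximately linear in root time, so fit the straight portion to Q = k(√t − b). The rate is k and the lag is b².

However, drug reaches the receptor only after leaving the formulation and crossing the filter. As bookkeeping, write k = r × g, where r is the formulation's own rate and g is the filter's effect. Because vesicles can associate with filters, g depends on both material and formulation.

Two consequences follow. Solution measurements say nothing certain about g when vesicles are present. Also, shrinking a formulation's g enlarges the solution-to-formulation ratio, so a large ratio cannot qualify a filter.

Now measure one dispersion on both filters. Its r cancels, leaving k₁/k₂ = g₁/g₂. If this quotient varies among dispersions, at least one filter distorts their comparison. Every dispersion thus needs its own quotient, particularly the high-lipid one, where interference may first appear.

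To obtain them, presoak both filters in receptor medium and run about six replicates of each pairing for about eight hours. Include tretinoin at matching concentration in the dispersions' solvent. Give each quotient a confidence interval, and look for changes beyond scatter or a reversed order.

A quotient cannot identify the culprit, but drug caught at a filter should arrive late and leave a residue. Therefore, cut up each filter, sonicate it for 15 minutes in ethanol and assay the extract. Reject a material with lower k, longer lag and more residue, favoring consistently small lags and residues.

Finally, vesicle passage or disruption could push g above one, so test the receptor for lipid. This reasoning supplies neither universal thresholds nor skin predictions, and another drug or medium requires a fresh comparison.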